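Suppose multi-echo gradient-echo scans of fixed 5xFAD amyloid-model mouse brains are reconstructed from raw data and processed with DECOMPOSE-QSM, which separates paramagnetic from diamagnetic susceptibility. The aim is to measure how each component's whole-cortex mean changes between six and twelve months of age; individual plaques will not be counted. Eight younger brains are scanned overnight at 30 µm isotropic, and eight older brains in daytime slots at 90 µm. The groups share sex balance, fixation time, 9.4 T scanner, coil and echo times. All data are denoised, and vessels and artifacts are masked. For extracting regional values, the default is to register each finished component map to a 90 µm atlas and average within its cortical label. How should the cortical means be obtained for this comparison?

DECOMPOSE-QSM estimates its two components by fitting each voxel's multi-echo signal, using both magnitude decay and phase-derived susceptibility. The result depends on how sources are mixed within that voxel. Scanner, coil, echo times, sex balance and fixation are matched, but voxel size differs 27-fold in volume and coincides exactly with age.

At 30 µm, a plaque or iron deposit tens of micrometres across can dominate a voxel and produce a resolved phase shift. At 90 µm, opposing sources partly cancel in phase, and their field variation appears instead as faster decay. The model is designed to separate mixed sources, but it does so through a nonlinear fit with an assumed relation between susceptibility and decay. Identical tissue therefore need not give identical components at the two resolutions.

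Averaging over the whole cortex might seem to remove this problem, since plaques are not being counted. However, averaging reduces random error while preserving systematic bias, and the mean of 27 separate fits is not the fit of their combined signal. Registering finished maps to a 90 µm atlas could thus create an apparent age effect or conceal a real one. Denoising and masking do not undo this. Resolution has to be matched before fitting, which the raw data allow.

Noise can also bias the components, and it may still differ after resolution is matched because the acquisitions differ.

The younger brains' complex k-space should therefore be cropped, at every echo, to the extent of the 90 µm acquisition and reconstructed with the same filtering. All sixteen brains should then pass through identical denoising, phase processing, masking, QSM and DECOMPOSE at 90 µm. As a precaution, cortical signal-to-noise should be compared before denoising and, if materially different, equalized by adding complex noise. Only then should the maps be registered and averaged within the cortical label.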